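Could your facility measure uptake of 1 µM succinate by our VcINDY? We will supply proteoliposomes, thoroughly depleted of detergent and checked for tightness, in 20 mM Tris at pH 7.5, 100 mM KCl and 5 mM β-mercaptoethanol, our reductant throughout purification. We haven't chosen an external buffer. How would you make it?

Leaky vesicles are most people's first concern, but your tightness check deals with that.

I also look at any additive that greatly outnumbers the substrate, because even a poor imitation of the substrate can then occupy the protein. With VcINDY the troublesome example is TCEP. Despite its bulk, it abolishes uptake at 5 mM, probably by binding through its carboxylates, and makes working protein seem dead.

Such mimicry needs a pair of acidic groups, and nothing in your buffer has them. β-Mercaptoethanol carries no carboxylate and does not inhibit VcINDY at 5 mM. We will therefore follow normal practice, copying your internal buffer with NaCl in place of KCl, keeping the reductant as it is, and measuring initial rates against protein-free liposomes.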